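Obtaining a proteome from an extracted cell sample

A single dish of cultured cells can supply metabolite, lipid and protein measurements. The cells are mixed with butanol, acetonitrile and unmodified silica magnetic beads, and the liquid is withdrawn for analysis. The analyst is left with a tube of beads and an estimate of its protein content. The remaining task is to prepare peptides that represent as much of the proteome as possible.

Such samples form because the solvent that dissolves small molecules also aggregates protein onto the silica. The spectrometer sees only what digestion subsequently releases. Missed-cleavage rates therefore describe the released fraction alone, and the preparation with the best rate may identify the fewest proteins.

Standard trypsin left overnight at room temperature behaves in just this way. A brief, hot digest with heat-stable rapid trypsin yields about 25–30% more proteins, possibly because heat makes the aggregates accessible, although that explanation is untested.

For 100 µg of protein, add 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide. Shake with rapid trypsin at 60 °C and 1,000 rpm, allowing 40 minutes at 1:10 enzyme:protein or 60 minutes at 1:25. Acidify the recovered supernatant with 50 µL of 2.5% trifluoroacetic acid and desalt it.

The evidence is limited and supports the enzyme, dose, buffer and temperature as a package. Verify it with about four equal-input replicates per condition, ranked by identifications, coverage and quantitative precision.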